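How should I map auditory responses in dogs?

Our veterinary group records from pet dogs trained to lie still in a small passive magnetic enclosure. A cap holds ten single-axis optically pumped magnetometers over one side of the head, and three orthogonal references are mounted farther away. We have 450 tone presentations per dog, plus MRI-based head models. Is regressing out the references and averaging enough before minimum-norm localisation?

It may not be, because interference left after regression can dominate the map. Try first-order homogeneous field correction as well.

After filtering, bad-channel removal and regression, build N with one row per sensor containing its unit orientation. Calculate M = I − N pinv(N), apply it to the recordings, and replace your lead field L with ML. Ten good channels leave rank seven for whitening. Second order would leave only two dimensions, so avoid it.

Don't abandon the correction because the waveforms lose perhaps half their height. It removes the uniform part of the brain's field, but can remove a much larger share of the noise. Process the same trials both ways and compare |peak mean − baseline mean| / baseline standard deviation in sensor and source space. Adopt it if this ratio rises across dogs and the maximum sits plausibly near auditory cortex.

The supporting evidence is narrow and comes from humans, so this check matters. Correction can hurt if interference is weak, or if nearly parallel sensors see just one lobe of the response.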